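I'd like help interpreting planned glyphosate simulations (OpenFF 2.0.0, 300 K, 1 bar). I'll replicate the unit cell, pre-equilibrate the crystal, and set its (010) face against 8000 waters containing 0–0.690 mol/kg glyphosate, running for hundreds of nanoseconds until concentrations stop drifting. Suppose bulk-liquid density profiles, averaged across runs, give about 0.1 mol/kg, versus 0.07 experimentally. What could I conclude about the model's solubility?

With 8000 waters, 0.1 mol/kg corresponds to about 14 dissolved molecules, compared with 10 at the experimental solubility and about 100 at the highest starting concentration. In free energy, the discrepancy is RT ln(0.1/0.07), roughly 0.9 kJ/mol, which is small for a general force field.

One difference from experiment is that a perfect (010) face lacks the steps and kinks of real crystals. These affect how quickly equilibrium is reached, but not the bulk crystal's chemical potential, so the concern is a stalled run mistaken for equilibrium. The range of starting concentrations already tests this. An inert surface would leave the runs near their initial values, averaging roughly 0.35 mol/kg if evenly spaced. A mean near 0.1 after hundreds of nanoseconds suggests substantial exchange, and a serious stall would be evident as separate plateaus for the dilute and concentrated starts.

Another difference is speciation. The simulation holds protonation fixed, presumably as the zwitterion, whereas measured solubility includes ionised forms. With a relevant pKa near 2.3, roughly a quarter of the glyphosate in a saturated solution is deprotonated. This does not cancel, but it only lowers the appropriate comparison to roughly 0.05 mol/kg, leaving the discrepancy below about 2 kJ/mol.

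Provided the runs being averaged approach overlapping plateaus from above and below, the reasonable conclusion is that the model's solubility is about 0.1 mol/kg, in good agreement with experiment and perhaps modestly high. The nominal 40% excess amounts to only about four molecules in the box, so it should not be treated as a precise bias. The result supports the balance between crystal and solution free energies for OpenFF 2.0.0 with this water model at 300 K, although it does not establish that lattice and hydration energies are each accurate.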